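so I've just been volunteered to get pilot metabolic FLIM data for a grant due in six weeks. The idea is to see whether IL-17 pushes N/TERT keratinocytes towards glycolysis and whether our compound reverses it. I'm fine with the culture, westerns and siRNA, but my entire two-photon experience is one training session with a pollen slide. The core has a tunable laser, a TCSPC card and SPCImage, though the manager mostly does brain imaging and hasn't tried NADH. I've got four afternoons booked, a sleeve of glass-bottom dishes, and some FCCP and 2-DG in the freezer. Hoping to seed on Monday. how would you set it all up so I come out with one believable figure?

I'd run four groups: vehicle, IL-17A, compound alone and both. Use afternoon one for setup and the others for three independent repeats. Seed two dishes per group to reach 60 to 70% confluence, keeping calcium constant because differentiation shifts the signal. Start with 100 ng/ml IL-17A for 24 hours.

Ask the manager for 750 nm excitation, a roughly 440 to 480 nm emission filter, a 40x immersion objective and an instrument response from urea crystals. Check that filter now, as a brain imaging rig may lack it. Avoid 780 nm and above, where keratin fluorescence (about 1.5 ns) can increasingly pass for bound NADH, even with good fits. Image at 37°C in phenol red-free, buffered medium, starting around 5 to 10 mW at the sample for 60 seconds. Repeat one field to check for bleaching.

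On day one, sweep 725 to 810 nm. Lifetimes rising in N/TERTs but not fibroblasts suggest keratin, so stay below that rise. Confirm that 1 µM FCCP lowers intensity and free NADH fraction, and try 10 to 20 mM 2-DG, which should also lower the free fraction. Sort these out before proceeding.

Collect five fields per dish, alternating groups. In SPCImage, fit two components, binning to a few thousand photons per decay. Plot apparent free fraction (a1%), one point per experiment, beside identically scaled maps and your controls.

A rise is consistent with glycolysis, so freeze spent medium for lactate to back it up. Blot all groups for keratins 5 and 14, since losing keratin could mimic that rise even at 750. If nothing shifts, confirm IL-17 signalling by IκBζ western, then try adding 10 ng/ml TNF, with its own control.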